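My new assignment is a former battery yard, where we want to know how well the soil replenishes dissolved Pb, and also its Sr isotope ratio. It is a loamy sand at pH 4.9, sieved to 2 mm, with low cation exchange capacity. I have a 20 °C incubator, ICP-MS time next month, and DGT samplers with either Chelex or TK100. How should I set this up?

One sampler for both jobs is tempting. But I will be inferring the soil's own behaviour from its response to a sink, and that works only if the sink adds nothing that affects release. Otherwise I measure the response to an accidental treatment.

TK100 carries an acidic extractant that swaps protons for cations, and this soil has little to absorb them. Local acidification is the likely, though unconfirmed, reason why TK100 gives Pb results three to ten times those from Chelex. I could be near the top of that range, and mistake limited resupply for a well-sustained one.

I will therefore use Chelex for Pb resupply and TK100 for Sr isotopes, on matching pastes for 24 hours. From the Chelex eluate I'll obtain the recovery-corrected mass M, then calculate cDGT = MΔg/(DAt), using diffusion layer thickness, diffusion coefficient, window area and time. Dividing by soil solution Pb gives R, and a value near 0.2 will mean limited resupply. If TK100 gives a much higher figure, even one below 1, the Chelex value still stands.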